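To learn how much of a blood clot's growth depends on force-sensitive channels, researchers block them with the peptide GsMTx-4 and measure the shortfall. But the peptide also inhibits P2X1, a platelet receptor that helps clots grow, so the channels can get too much credit. Blocking P2X1 in both groups removes that ambiguity.

Leukemia researchers use the antioxidant N-acetylcysteine to ask whether a protective compound, 8-CPT-cAMP, needs reactive oxygen. Each is tolerated alone, yet together they kill the cells, apparently for unrelated reasons, and the deaths mimic lost protection. The mechanisms differ, but both inhibitors reach the measurement by an unadvertised route.

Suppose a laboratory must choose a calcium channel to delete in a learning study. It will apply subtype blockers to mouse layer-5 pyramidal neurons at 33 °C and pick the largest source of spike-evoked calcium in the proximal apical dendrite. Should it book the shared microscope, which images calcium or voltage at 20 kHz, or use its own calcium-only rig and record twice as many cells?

Here too, a contribution is inferred from what a drug takes away, so anything else the drug changes enters the total. The counterpart of P2X1, or of the unexpected killing, is the spike that opens all the channels. The T-type blockers ML218 plus NNC 55-0396 can shrink it, probably inflating the apparent T-type share. N-type block can widen it, by depriving BK potassium channels of their trigger, and actually raise calcium. The laboratory could delete the wrong gene.

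It should book the shared microscope. Findings vary between laboratories, so it needs to compare spike height and width at the imaging site for every blocker, in eight to ten cells. If calcium rises or the spike widens early, it should block BK with 1 μM iberiotoxin and retest against that baseline. A shrunken spike has no such ready fix: that channel's share should stay unranked while a chemically unrelated blocker is tried.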